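## Bare nuclei in the background

When enriching circulating tumor cells, it is tempting to treat every DNA-positive event as an intact cell, and to read those lacking leukocyte and tumor markers as erythroblasts or marker-negative tumor cells. That inference is unsafe. In healthy and melanoma blood after size sorting and leukocyte depletion, events that stain as bare nuclei are the largest class of nucleated background. Expect them to make up roughly half, ahead of leukocytes and well ahead of erythroblasts.

## How to score them

One workable approach is to concentrate the product 50-fold to about 100 µL, stain it, and run imaging flow cytometry without further preparation. Gate on DRAQ5-positive, tumor-marker-negative events and assign four classes, each negative for the other three stains:

- Bare nuclei are concanavalin A-positive.
- Leukocytes are CD45/CD16-positive.
- Erythroblasts are glycophorin A-positive.
- Megakaryocytes show continuous CD41 staining and matching brightfield morphology. Punctate CD41 indicates attached platelets instead.

Together, these classes cover over 90% of the nucleated background.

## Why they appear

DNA dyes stain nuclei whether or not the cell is intact.

One possible explanation for the abundance of bare nuclei is that they are large enough to sort with nucleated cells but lack the surface antigens needed for depletion. They may also come from cells broken during or after sorting, in which case their share would depend on handling. The panel counts them either way.

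## Checking a different workflow

If your system differs, inspect brightfield and DNA images of about 100 marker-negative events from healthy blood processed your usual way. If many lack cytoplasm, bare nuclei are part of your background, so confirm that concanavalin A selects them.

## Where this applies

The pattern holds for healthy and melanoma blood on the monolithic CTC-iChip, with a 3.8 µm cutoff and CD45/CD16/CD66b magnetic depletion. The breakdown is untested for other cancers, fixed slides, unprocessed blood, other cutoffs, red-cell lysis, positive capture and weaker depletion. In those settings, treat bare nuclei as a candidate source of background without assuming the same share.

By default, after size sorting and leukocyte depletion, score bare nuclei as their own concanavalin A-positive, lineage-negative class before interpreting any marker-negative event.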